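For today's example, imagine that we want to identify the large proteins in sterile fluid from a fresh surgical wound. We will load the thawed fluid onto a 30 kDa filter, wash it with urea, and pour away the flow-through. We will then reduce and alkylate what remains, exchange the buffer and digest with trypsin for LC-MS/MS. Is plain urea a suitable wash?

You may remember that urea alone gives a poor yield of endogenous peptides when acute wound fluid is filtered, and that we add 0.05% RapiGest for that job. But ask yourselves which fraction we are keeping today. The flow-through goes into the waste, so its peptide yield has no bearing on our answer. Our analytes are the proteins above the membrane, and the peptides we measure will be made from them by trypsin. Wash with plain urea, dilute it out before adding the enzyme, and digest as usual.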